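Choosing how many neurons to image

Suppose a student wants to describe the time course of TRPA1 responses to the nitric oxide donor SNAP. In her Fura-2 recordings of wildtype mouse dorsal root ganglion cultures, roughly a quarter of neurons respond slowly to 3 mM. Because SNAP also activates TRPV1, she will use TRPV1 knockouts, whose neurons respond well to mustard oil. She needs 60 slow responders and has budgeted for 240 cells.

Collecting k responders at rate p takes about k/p cells, but p must come from the genotype being imaged. Without TRPV1, slow SNAP responses can dwindle to around one cell in a hundred, even while concentrated mustard oil remains effective. Her budget might yield two or three. Imaging 6,000 cells could merely collect background, since neurons lacking both channels respond about as often.

She should first pilot SNAP in wildtype and each knockout, recording amplitudes and responder fractions. This check matters because the collapse has little independent support and findings vary among laboratories. Nor can it be predicted from agonist weakness: lidocaine and hemin recruit plenty of neurons without TRPV1.

The pilot should include wildtype cells given 1 µM BCTC three minutes beforehand. Acute TRPV1 blockade leaves most slow responses and may be her better preparation. If only deletion removes them, she should try sensitizing knockouts with 100 µM forskolin and 50 µM m-3M3FBS for ten minutes. Recovery that is absent from viable double knockouts suggests that TRPV1 supports a response carried by TRPA1.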